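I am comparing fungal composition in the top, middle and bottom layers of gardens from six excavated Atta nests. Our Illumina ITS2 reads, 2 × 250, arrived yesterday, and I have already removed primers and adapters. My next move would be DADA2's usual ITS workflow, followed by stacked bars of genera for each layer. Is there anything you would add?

Add one step ahead of filtering: apply Trimmomatic's SLIDINGWINDOW:5:20 in paired mode to all layers, and continue with pairs whose mates both remain.

Certain garden fungi yield reads that turn unreliable midstream. Left whole, these fail DADA2's filter or cannot merge, so a layer overrun by mold could plot as nearly pure cultivar. Clipping each bad end brings those fungi back.

How many taxa behave this way is unknown. Draw your bars both ways and compare merged-to-raw fractions for each sample, easing the trimming if long amplicons lose their overlap.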